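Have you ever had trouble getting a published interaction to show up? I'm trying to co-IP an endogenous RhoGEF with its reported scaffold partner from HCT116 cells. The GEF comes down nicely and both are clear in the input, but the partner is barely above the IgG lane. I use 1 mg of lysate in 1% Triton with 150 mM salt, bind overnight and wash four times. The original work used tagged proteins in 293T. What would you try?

This is a common problem, and most likely you're losing a weak complex that overexpression kept together. I'd lyse 2 to 3 mg of fresh material at high concentration in 0.3% NP-40 with 100 to 150 mM salt, 10% glycerol, and protease and phosphatase inhibitors. Bind for two hours at 4 °C and wash three times quickly. Alongside, crosslink intact cells in PBS with 0.5 to 1 mM DSP for 30 minutes at room temperature, quench with Tris, and elute in reducing sample buffer. A gain over matched IgG in either condition points to dissociation.

Next, your antibody may cover the binding site or favor free GEF. Try one against a distant epitope, or pull down the scaffold instead.

The interaction could also depend on cell state, so check whether the original work used a particular stimulus or density, and match it. If the IgG lane itself has a visible band, preclear and move the beads to a fresh tube for the last wash.

Should all that fail, reproduce the tagged experiment in 293T with your buffer as a positive control, then tag one partner at low expression in HCT116. Proximity ligation with a knockdown control, or TurboID, is a good fallback for complexes that won't survive lysis, though both report proximity rather than binding.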